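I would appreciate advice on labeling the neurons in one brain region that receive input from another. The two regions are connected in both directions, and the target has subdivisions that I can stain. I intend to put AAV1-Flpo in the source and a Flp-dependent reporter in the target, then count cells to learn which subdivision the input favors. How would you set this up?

Map both directions conventionally first, and use AAV1 only if those maps differ and its labeling follows the forward one. Label the source's boutons anterogradely. In separate animals, inject 5% FluoroGold at the source coordinates at least four days before perfusion. Compare both with viral labeling across equal areas of each subdivision.

Rejecting AAV1 merely because the circuit is reciprocal can waste a good design. In male rats, AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus labels striatal cells almost solely in matrix, as the boutons would predict, despite massive return input from both compartments. Forward transfer is the likely but unproven reason. Labs have had mixed results, and your pathway may show substantial retrograde labeling, so test your actual lot and titer.

Include controls lacking Flpo, with a second-color constitutive reporter in the dependent reporter's capsid, to detect leak and regional bias. None of this eliminates selective retrograde uptake. If the checks pass and a few retrograde cells wouldn't change your conclusion, count the neurons as putative recipients. Otherwise, switch approaches.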